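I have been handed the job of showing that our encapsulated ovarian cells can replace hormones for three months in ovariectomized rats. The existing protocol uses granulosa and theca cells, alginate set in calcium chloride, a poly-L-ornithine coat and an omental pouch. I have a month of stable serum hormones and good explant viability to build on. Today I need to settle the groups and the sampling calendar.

Above all, I must measure estradiol itself every week to day 90, without thinning out after day 60. With this formulation it can start slipping around day 40-60 while progesterone holds and FSH and LH stay suppressed. Even unbroken capsules with living cells and little fibrosis would not justify extending our first-month plateau.

Calcium gels behave differently between labs, and nobody knows why. Uncoated beads under the skin can keep working for 12 weeks, so I have to find out what ours do.

I will run our recipe beside an otherwise identical strontium version, choosing its concentration by piloting integrity, viability and secretion. Strontium may avert the decline and visible calcification, but support is limited. I also need ovary-intact rats and ovariectomized rats with empty capsules of each gel.

I will track the other hormones too, compare each animal's estradiol slope after day 40 between gels, and stain early and late explants with von Kossa. An isolated estradiol loss with mineral, confined to calcium, would implicate the gel without proving the mechanism. If both groups fade or progesterone climbs, I will examine cell loss, oxygen supply and luteinization.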